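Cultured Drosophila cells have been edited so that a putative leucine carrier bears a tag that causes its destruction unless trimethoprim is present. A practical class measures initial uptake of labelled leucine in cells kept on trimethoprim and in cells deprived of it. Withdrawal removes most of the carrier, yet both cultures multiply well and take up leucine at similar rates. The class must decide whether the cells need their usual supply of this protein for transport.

1. Most people would first divide one culture's rate by the other's. What can that miss?

It cancels any shared defect. The tagged cells may transport poorly even on trimethoprim, despite multiplying well.

2. What should the class measure?

They should measure absolute uptake per cell in edited and unedited cells, each with and without trimethoprim, then divide each edited rate by the matching parental rate.

3. What if both fractions are equally low?

The line was already impaired, and withdrawal added no detectable loss. This cannot show that normal carrier levels are unnecessary.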